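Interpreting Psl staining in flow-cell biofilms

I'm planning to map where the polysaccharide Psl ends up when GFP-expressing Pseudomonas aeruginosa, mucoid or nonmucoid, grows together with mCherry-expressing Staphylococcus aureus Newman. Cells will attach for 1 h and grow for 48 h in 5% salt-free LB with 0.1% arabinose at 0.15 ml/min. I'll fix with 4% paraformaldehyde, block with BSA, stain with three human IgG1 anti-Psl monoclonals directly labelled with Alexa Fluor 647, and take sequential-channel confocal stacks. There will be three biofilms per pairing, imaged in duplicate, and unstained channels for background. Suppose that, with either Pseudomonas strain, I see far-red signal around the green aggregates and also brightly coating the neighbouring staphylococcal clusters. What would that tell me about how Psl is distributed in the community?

It's tempting to picture Psl spreading from Pseudomonas and wrapping its neighbours, but I first need to ask what else would hold these antibodies on a staphylococcal surface. Newman makes protein A, along with a second immunoglobulin-binding protein, Sbi, and both bind the Fc region of human IgG1. All three monoclonals could therefore coat the cocci without any Psl being there.

Is that enough to explain a bright coat? Easily, since protein A is abundant and binds human IgG1 tightly. I wouldn't expect paraformaldehyde to abolish this, as fixed S. aureus is a standard reagent for capturing IgG. BSA doesn't occupy those sites, direct labelling leaves the Fc in place, and unstained controls can't reveal antibody binding. Getting the same coat with mucoid and nonmucoid partners also fits a property of the staphylococci.

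I also wonder about mCherry leaking into the far-red channel, but sequential acquisition with suitable excitation should keep that small, and the unstained biofilms would expose it.

So I'd read the signal around the green aggregates as probably Psl, and the staphylococcal coat as most likely Fc capture. Some Psl could really be on those clusters, but this stain can't distinguish it, so I couldn't conclude that Psl is shared across the community. I'd stain Newman alone and run an irrelevant human IgG1 with matched labelling and concentration on the mixed biofilms, expecting both to light up the cocci. To map Psl itself, I'd use a Newman spa sbi double mutant, or block with excess unlabelled nonimmune IgG and confirm that the isotype signal disappears. Fab fragments would need the same check, because protein A also binds many human VH3 domains. Only a coat that survives those measures and vanishes with a Psl-deficient Pseudomonas partner would persuade me that Psl reaches the staphylococci.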